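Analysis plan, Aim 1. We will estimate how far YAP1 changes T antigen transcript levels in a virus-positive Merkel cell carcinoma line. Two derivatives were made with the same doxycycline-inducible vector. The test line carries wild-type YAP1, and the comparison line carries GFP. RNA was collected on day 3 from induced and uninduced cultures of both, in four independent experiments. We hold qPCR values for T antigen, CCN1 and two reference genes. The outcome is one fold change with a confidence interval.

The choice of analysis depends on what the comparison line expresses. When it expresses a TEAD-binding-defective protein such as YAP1 S94A, a direct comparison can overstate repression, because that protein can raise T antigen in these cells. Our comparison line expresses GFP from the same vector and already provides a neutral induced baseline. We will therefore use the ordinary two-line comparison.

We will normalize T antigen to the reference genes and calculate log2(induced/uninduced) for each line in each experiment. We will subtract the GFP value from the YAP1 value and test the four differences against zero with a two-sided t-test. Raising 2 to the power of the mean difference, and of its 95% confidence limits, will give the fold change and its interval. No further correction is needed.

A rise in CCN1 will confirm that the induced YAP1 is active. We expect T antigen RNA to fall by about half, although a change of that size can miss significance by qPCR. We will report the estimate as the effect of YAP1 induction, without assigning a mechanism.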